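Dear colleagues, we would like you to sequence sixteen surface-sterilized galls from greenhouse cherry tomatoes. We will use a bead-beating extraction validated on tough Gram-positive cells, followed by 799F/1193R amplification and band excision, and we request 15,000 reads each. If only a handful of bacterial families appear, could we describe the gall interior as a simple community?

Incomplete lysis would be the common objection, but your validated extraction answers it. Our concern is that you are taking a census of something greatly diluted by its surroundings. If the surroundings get counted too, few counts remain for the census, and variety goes unseen.

Tomato organelle rRNA genes could leave you only a couple of hundred bacterial reads per gall, making a complex community appear simple.

Results are inconsistent between labs. Your chloroplast-discriminating V5–V7 primers plus excision can nearly eliminate host reads from poplar and olive, yet leave over 90% in galls, so let us sequence three extracts first. If host reads dominate, add tomato-matched blocking oligos with 3′ C3 spacers to your first PCR, against whichever organelles we detect. Blocking both can multiply the bacterial share by about twenty, which we would check against unblocked libraries. Call the community simple only if the list stays short once rarefaction flattens, which may take around 10,000 bacterial reads per gall.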